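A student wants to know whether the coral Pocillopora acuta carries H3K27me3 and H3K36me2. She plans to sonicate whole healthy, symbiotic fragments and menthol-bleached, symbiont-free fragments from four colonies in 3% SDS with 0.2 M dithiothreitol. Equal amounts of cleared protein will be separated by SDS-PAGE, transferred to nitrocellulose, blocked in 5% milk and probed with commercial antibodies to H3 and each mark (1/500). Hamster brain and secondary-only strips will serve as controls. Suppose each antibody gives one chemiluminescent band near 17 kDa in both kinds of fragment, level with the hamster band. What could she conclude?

A chemiluminescent band reports antibody bound to a protein of a given mobility, without identifying the organism that made it. Healthy fragments contain dinoflagellate symbionts, so these are the first alternative source to consider. Dinoflagellates, however, package their DNA largely with other proteins, and their histones are scarce and divergent. More decisively, the bands persist in symbiont-free fragments. If the coral lacked the marks and the symbionts supplied them, bleaching would remove or drastically weaken the signal. A few residual algae, or organisms living in the skeleton, would contribute far too little histone beside the host nuclei to give a convincing band at equal protein loading.

The second possibility is that the antibodies bind something other than the intended marks. Secondary-only strips exclude signal from the secondary antibody or from the extract itself, and coral fluorescent proteins emit nothing without excitation. An unrelated protein would have to run exactly with H3 and give the only band, which is improbable for each of the antibodies. The H3 tail is highly conserved among animals, so antibodies to mammalian epitopes should work here. Cross-reaction with unmodified H3 or a neighbouring methylation state is harder to exclude by size, but with well-validated antibodies it is unlikely to account for an entire clear band. Peptide competition could tighten that point. Were a mark absent, the expected pattern would be an H3 band in coral, with the mark detected only in hamster.

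She could reasonably conclude that Pocillopora acuta itself has histone H3 carrying H3K27me3 and H3K36me2, in both the symbiotic and bleached states. The bleached fragments justify assigning the signal to the coral, and the hamster bands support its identity. The blots establish presence, while leaving open where the marks lie in the genome and whether bleaching changes their abundance.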